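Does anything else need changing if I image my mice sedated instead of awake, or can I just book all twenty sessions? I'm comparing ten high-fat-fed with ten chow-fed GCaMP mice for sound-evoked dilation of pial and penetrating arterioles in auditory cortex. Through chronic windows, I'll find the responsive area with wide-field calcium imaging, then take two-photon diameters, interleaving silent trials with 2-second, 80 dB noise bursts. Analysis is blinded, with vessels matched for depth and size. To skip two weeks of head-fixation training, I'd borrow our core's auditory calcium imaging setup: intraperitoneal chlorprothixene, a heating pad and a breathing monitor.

Chlorprothixene suits the core's purpose because it keeps a mouse still while leaving auditory neurons responsive, so your wide-field map would probably look fine. Your outcome, though, is arteriolar diameter, and the drug blocks alpha-1 adrenergic, serotonin, histamine and muscarinic receptors as well as dopamine receptors. Several of these help set vascular tone. Alpha-1 blockade can also lower blood pressure, prompting cerebral arterioles to widen in compensation. A vessel that starts partly dilated may respond less to sound even when the neurons behave normally, though labs have had mixed results on whether chlorprothixene blunts evoked dilation.

Giving both groups the same sedative would help if it affected them equally, but that is a poor assumption here. High-fat feeding can alter sympathetic drive, endothelial function and resting tone, which overlap with what the drug disturbs. Chlorprothixene is also lipophilic, so dosing by body weight may give obese and lean mice different exposures. Sedation could therefore hide a real diet effect or create an apparent one. I can't say which, and the diameters alone would not tell you.

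Your other controls handle different problems. Silent trials account for spontaneous fluctuations and drift, but cannot recover a dilation that the drug has blunted. Blinding deals with analyst bias, and depth matching keeps the vessel populations comparable, although matching on sedated diameter could pair vessels that differ when awake. The heating pad limits cooling and the monitor reveals respiratory depression, but neither tells you about pressure or tone. Changing sedatives offers no easy escape, since isoflurane dilates cerebral vessels and dexmedetomidine constricts them. Showing that chlorprothixene is harmless would require awake comparisons in both diet groups, which means doing the training anyway.

Keep the two weeks of head-fixation training and book the twenty sessions awake, with the rest of the design as planned. Because an 80 dB burst can startle an awake mouse, and movement itself changes arteriolar diameter, record body motion and exclude affected trials by a rule fixed in advance for both groups.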